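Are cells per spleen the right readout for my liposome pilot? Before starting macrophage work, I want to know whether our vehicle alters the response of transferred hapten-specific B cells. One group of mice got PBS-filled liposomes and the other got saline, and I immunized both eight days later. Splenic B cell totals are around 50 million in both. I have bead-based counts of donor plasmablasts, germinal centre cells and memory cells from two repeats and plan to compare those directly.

Yes, go ahead with counts. The time to worry is when liposomes contain clodronate, which can deplete the wider B cell population for well over a week. All the donor subsets can then look poorly primed just because the spleen holds fewer B cells, and you would divide each by that spleen's B cell total and report the loss separately. Your liposomes held only PBS, and your totals agree, so there is nothing to correct.

Log-transform the count for each subset and fit treatment with repeat as a blocking factor. Plot every mouse, and give the liposome-to-saline fold difference with a confidence interval. Since you hope to show that the vehicle does little, ask whether that interval excludes a change large enough to matter. A nonsignificant P value alone cannot tell you that.

When you move on to the drug itself, keep recording total B cells. Experience with that side effect is patchy and differs from lab to lab, so see whether it occurs in your mice before changing the analysis.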